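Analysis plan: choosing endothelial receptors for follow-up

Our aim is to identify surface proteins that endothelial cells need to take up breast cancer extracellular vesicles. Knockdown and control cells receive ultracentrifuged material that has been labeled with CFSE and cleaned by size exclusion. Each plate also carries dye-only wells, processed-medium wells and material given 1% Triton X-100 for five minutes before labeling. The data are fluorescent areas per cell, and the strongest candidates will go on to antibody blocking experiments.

Before ranking any receptor, we will determine whether Triton destroyed and removed the labeled particles. Treated and untreated eluates will undergo particle counting, fluorometry and electron microscopy. Persisting bilayers will prompt longer, larger-volume lysis pilots, and membrane-free fluorescent particles will prompt gradient purification.

This comes first because pretreated material can retain almost all its cellular signal despite clean dye and medium wells. Surviving vesicles and labeled aggregates can both form puncta, so our best candidate could be a receptor for aggregated protein. Using Triton wells as zero could also leave a near-zero denominator and unstable rankings.

Using equal input and eluate volumes, we will estimate residual signal in control cells as 100 × (treated − dye-only) / (untreated − dye-only), with a confidence interval across preparations. Serial dilutions will establish sensitivity.

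Knockdown effects will be calculated against dye-only background. A low residual will support attributing them to detergent-sensitive particles. Otherwise, candidates will be described as affecting cell-associated CFSE-labeled material and retested with purer preparations before antibody work. Supporting evidence is narrow, so we presume neither outcome.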